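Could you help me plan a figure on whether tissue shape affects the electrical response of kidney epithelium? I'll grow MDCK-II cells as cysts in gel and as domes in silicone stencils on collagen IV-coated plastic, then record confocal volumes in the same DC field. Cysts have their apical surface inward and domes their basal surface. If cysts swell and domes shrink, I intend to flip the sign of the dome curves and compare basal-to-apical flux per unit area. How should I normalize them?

Change the dome experiment before you normalize, because flipping the sign assumes that lost volume was transported outward. Leakage or mechanical collapse would also shrink a dome. In a field, MDCK-II domes deflate while the monolayer travels toward the cathode, but they inflate in regions where PI3K inhibition has nearly stopped it. Their apparent agreement with cysts therefore cannot establish a shared flux.

1. Measure the cysts without any drug. They swell within hours at 5–10 V/cm and need no stalling.
2. Peel the stencils off the dome cultures so that the silicone cannot soak up the inhibitor.
3. Give the domes 25 µM LY294002 for 60 minutes at 37 °C, and keep 25 µM in the perfusate. Do not double it, as 50 µM reverses migration.
4. Run drug-treated domes without a field as your key control. Include drug-free domes with and without the field too.
5. Begin both preparations on the cyst schedule: one hour off, four hours at 7.5 V/cm (about 1.1 mA/mm²), and three hours off.
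6. Take stacks at 1 µm spacing every ten minutes, keeping each dome's neighboring cells in view.
7. With volumes hidden, choose treated domes in nearly motionless regions. Adjust the dose if migration continues, and look for leaks if stationary domes later prove to shrink.
8. Express each response as (V − V₀)/V₀, where V₀ is baseline volume. Subtract the mean of the matching no-field group, which for treated domes is the drug-only group. Credit the field only with the excess.

The inhibitor may itself change transport, junctions or wall tension, so the treated curves do not reveal which way untreated domes move fluid. Leave all signs as measured and draw three panels: cyst swelling, untreated dome volume alongside migration, and the dome volume response under PI3K inhibition.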